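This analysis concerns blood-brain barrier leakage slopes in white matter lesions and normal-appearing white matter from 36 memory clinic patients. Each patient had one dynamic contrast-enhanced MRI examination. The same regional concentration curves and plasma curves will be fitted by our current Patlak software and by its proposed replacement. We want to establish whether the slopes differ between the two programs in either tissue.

We will subtract each old slope from its replacement and report, per tissue, the mean difference, its confidence interval and limits of agreement (mean ± 1.96 SD).

Slopes combine permeability and vessel surface, so comparing permeability between tissues would call for contrasts with and without plasma volume, although adjustment can mask leaky, widened vessels. Here each pair comes from one curve, making the vessels identical, and no adjustment is needed. Lesion plasma volumes vary between laboratories, so we will check and list ours descriptively.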